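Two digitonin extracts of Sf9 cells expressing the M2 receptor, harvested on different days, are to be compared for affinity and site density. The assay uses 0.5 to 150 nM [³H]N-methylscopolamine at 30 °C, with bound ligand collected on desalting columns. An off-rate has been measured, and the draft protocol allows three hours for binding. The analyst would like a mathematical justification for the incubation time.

Allow about 15 hours, and verify that time in both extracts.

For unchanging, independent sites, binding approaches equilibrium at the rate k_on·L + k_off. This is never slower than k_off, which justifies waiting five dissociation half-lives. However, that model can only rise, whereas this preparation crests near 20 minutes and then subsides. A second, slower process is required, probably a drift toward lower affinity that the off-rate misses.

Two relaxations starting from zero binding give the empirical form

B(t) = P + A·exp(−k_slow·t) − (P + A)·exp(−k_fast·t).

Inactivation of all the receptor would make P zero. Here binding holds above zero from 9 to 21 hours, so P must be fitted. Beyond the crest, (B − P)/P ≈ (A/P)·exp(−k_slow·t). Keeping that error below ε requires

t > ln[A/(εP)]/k_slow.

Three hours falls short and inflates apparent affinity, site density or both. Obtain the parameters at 3, 10 and 100 nM from dense first-hour sampling plus points at 3, 6, 9, 15 and 21 hours. The chosen time must lie on every observed plateau, with endpoints matching an independently measured saturation curve.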